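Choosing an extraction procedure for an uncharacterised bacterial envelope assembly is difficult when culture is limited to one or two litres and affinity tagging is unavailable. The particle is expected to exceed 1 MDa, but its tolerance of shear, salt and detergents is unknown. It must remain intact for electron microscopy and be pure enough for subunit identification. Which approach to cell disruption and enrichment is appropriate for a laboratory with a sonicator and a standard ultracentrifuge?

I would use lysozyme and mild detergent, followed by pelleting and a sucrose rate gradient. Keep sonication in reserve, since it can break large assemblies. Assuming a Gram-negative organism, start as follows.

1. Divide the cells into 250 mL culture equivalents, so one failure does not cost the batch.
2. Resuspend a portion in 10 mL of 50 mM Tris pH 8, 0.5 M sucrose and protease inhibitors. Add 0.5 mg/mL lysozyme and 2 mM EDTA, and leave for 30 to 60 minutes on ice.
3. Add 1% DDM, then 5 mM MgCl2 and DNase I, and mix gently for an hour. Compare Triton X-100 and 50 versus 300 mM NaCl on small aliquots.
4. Dilute threefold, clarify at 10,000 × g for 10 minutes, and pellet at 150,000 × g for 2 hours. Resuspend gently with 0.03% DDM.
5. Digesting only intact cells can leave wall fragments that carry OmpA-like proteins into this pellet. Treat half with 0.5 mg/mL lysozyme, 5 mM EDTA and 1% DDM for 15 minutes at 37 °C (longer and cooler if unstable), then repellet. Compare both halves for purity and intact particles, since the benefit is uncertain in a new organism.
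6. Run a 10 to 40% sucrose gradient with detergent, initially for 4 hours at about 150,000 × g.
7. Screen desalted fractions by negative stain and SDS-PAGE, and use mass spectrometry to identify proteins that track particle abundance.

Keep every pellet, because wall-anchored assemblies can disappear during clarification. If that happens, or wall fragments still contaminate the gradient, digest with mutanolysin. If cells resist lysis or ribosomes dominate, sonicate briefly and wash the envelopes before extraction. For particles that dissociate, try LMNG.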